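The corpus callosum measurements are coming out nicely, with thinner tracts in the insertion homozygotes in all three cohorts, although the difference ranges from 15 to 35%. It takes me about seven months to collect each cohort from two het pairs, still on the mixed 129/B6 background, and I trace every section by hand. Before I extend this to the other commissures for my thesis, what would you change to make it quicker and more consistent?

I'd change the breeding first, because two pairs are your bottleneck and the mixed background is the likeliest source of variation. Several 129 substrains have small or absent callosa on their own. Three cohorts agreeing in direction is encouraging, though, and 15 to 35% could partly be sampling noise.

Set up six to eight het trios together. At six or seven pups per litter, one good round gives roughly 20 homozygotes and as many wild types, so you could have a young adult cohort in three to four months. Compare sex-matched littermates at a fixed age, include litter in the analysis, and power the study for the 15% effect.

Start backcrossing to C57BL/6J in parallel. Marker-assisted selection takes about five generations, or 12 to 15 months, so use it for a confirmation cohort without holding up the thesis. If the allele was made in 129 cells, linked 129 DNA travels with it and littermates won't control for that. Select close recombinants, or confirm with an independent allele if one exists.

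For measurement, standardize the plane and landmarks. A midsagittal section gives you callosal area and the anterior and hippocampal commissures together. Stain myelin in batches containing both genotypes, then train a pixel classifier in QuPath or ilastik using your existing tracings. Validate it on 20 to 30 sections it hasn't seen, and correct its outlines blind to genotype. Treat each animal as one replicate and include brain size as a covariate. If you have an imaging core and the funds, ex vivo MRI captures the major commissures without cutting-angle errors, although histology is better for the smallest.

Before breeding for the extension, go back to the sections you already have. The anterior commissure is probably in many of them, so you could have pilot data within weeks. Score any animals with agenesis or Probst bundles separately, as just one or two could explain your largest difference.

If another commissure looks normal, report it as "no defect detected with this allele." Splicing around an insertion such as a gene trap may leave enough function to spare some tracts. Unless yours is a verified null, check homozygous brain for correctly spliced transcript and full-length protein, and compare with a germline deletion before calling the requirement callosum-specific.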